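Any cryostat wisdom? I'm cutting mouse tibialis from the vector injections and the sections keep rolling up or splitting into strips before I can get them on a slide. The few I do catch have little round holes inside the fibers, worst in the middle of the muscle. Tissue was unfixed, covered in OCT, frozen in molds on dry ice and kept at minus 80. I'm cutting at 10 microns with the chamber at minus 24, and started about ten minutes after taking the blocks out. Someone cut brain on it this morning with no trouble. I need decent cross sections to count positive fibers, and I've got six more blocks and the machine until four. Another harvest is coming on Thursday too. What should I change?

Your blocks are probably too cold, while the holes are ice damage from slow freezing.

1. Put all six in the chamber now, set it to minus 20, and wait 30 minutes. If sections still shatter, try minus 18.
2. If splits recur in the same place, use a fresh blade. For curling, clean and adjust the anti-roll plate or guide sections with a cold brush.
3. Warming won't remove the holes, but you can count fibers with intact outlines, helped by laminin staining. Collect spares and avoid counting only the edges.
4. On Thursday, blot each muscle dry and mount it upright on cork with tragacanth or minimal OCT at the base. Freeze for 20 seconds in isopentane cooled with liquid nitrogen until it begins to solidify, then transfer on dry ice to minus 80.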